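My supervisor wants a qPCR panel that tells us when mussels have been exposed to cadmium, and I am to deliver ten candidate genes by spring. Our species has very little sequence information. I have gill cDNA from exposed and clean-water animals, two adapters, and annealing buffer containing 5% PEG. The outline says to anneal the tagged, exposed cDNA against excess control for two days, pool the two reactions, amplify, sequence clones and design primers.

The panel depends on the clones, and the clones depend on hybrids with a different adapter at each end. Those only form after pooling. Two days of annealing will leave single strands so scarce that, still at 5% PEG, I might have nothing to sequence. Extra control cDNA brings no adapters, and I cannot rely on more PCR cycles.

The essential amendment is to triple the PEG at pooling, which raises effective strand concentrations. The stock volume is V × (target − current)/(stock − target), so my 20 µl pool needs 20 × 10/40 = 5 µl of 55% stock to reach 15%. I will allow 45 hours at 68 °C beforehand and 24 afterward, with no denaturation between, then dilute, fill in and amplify.

These conditions may not transfer exactly to mussels. Before paying for sequencing, I will confirm product and check that a transcript spiked into the exposed sample rises relative to shared ones. Mildly induced genes will probably gain less, so the panel may favor strong responders.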